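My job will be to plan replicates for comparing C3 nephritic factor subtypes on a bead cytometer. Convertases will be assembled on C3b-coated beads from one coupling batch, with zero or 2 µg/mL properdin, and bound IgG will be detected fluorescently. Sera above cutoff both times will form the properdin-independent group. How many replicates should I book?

Coupling variation is the obvious worry, but all the beads share a batch. What bothers me is that group membership rests on clearing a threshold at one low dose. Partial suppression and no suppression can earn the same score, however often I repeat the measurement.

In ELISAs, antibodies whose activity is inhibited by properdin, probably through competition, often remain positive at this concentration, which is below that in blood. I suspect that beads will behave similarly, swelling my independent group with inhibited sera.

Persistent binding cannot assign the subtype, so replicate numbers must wait for functional typing. I'll run convertase stability time courses on rabbit erythrocytes with and without a properdin inhibitor. Stabilization in both conditions will mean independent, and stabilization only with the inhibitor will mean inhibited. Then I'll titrate properdin on the beads, using zero, 0.5–4 µg/mL and higher, which should show whether inhibited sera lose binding sooner. I'll book replicates for the groups that function defines.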